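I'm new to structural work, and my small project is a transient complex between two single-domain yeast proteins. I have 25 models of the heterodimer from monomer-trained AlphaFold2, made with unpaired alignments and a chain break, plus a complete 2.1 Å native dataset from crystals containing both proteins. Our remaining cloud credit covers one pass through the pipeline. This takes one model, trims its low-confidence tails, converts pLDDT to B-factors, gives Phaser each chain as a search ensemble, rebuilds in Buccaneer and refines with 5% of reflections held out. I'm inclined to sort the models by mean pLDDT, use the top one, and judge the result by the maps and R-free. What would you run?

The obvious worry with mean pLDDT is that it measures confidence in local structure and says little about whether two proteins are docked correctly. For a transient complex predicted with unpaired alignments, your top model could easily have two good folds and a wrong interface.

That should not matter here, because the pipeline separates the chains before Phaser sees them. Each gets its own rotation and translation search against your diffraction data, so the predicted docking is discarded. What survives is the accuracy of each fold, which is what pLDDT is suited to ranking. Choosing by interface confidence would favour a property the search never uses, and because both proteins have single domains, there is little risk of a misplaced hinge spoiling either search model.

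Disordered tails could shift the ranking slightly, but all 25 models contain the same sequences, and the leading ones probably have very similar cores. The tails are trimmed anyway, and converting pLDDT to B-factors downweights the uncertain parts that remain. Loops that rearrange on binding may be wrong, though complete 2.1 Å data should let Buccaneer rebuild them. Model bias is also a modest risk at this resolution, since a wrong placement would generally leave broken density and an R-free stuck near 0.5. I cannot promise a solution without seeing the models or data, but this is a favourable case for molecular replacement.

I would run it exactly as you propose, using the model with the highest mean pLDDT. A successful pass should place both chains, show continuous density with recognisable side chains, and bring R-free down to around 0.30 or below before manual finishing. The contacts between the proteins will then come from your crystal.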